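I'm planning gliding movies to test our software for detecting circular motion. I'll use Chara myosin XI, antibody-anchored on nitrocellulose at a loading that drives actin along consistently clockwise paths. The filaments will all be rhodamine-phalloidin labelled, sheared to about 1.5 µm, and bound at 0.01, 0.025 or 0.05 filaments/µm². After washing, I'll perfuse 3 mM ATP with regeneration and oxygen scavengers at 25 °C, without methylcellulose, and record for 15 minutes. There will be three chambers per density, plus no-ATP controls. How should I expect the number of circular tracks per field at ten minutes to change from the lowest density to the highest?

The count should follow the number of filaments if each one circles independently, so the question is whether anything in your range breaks that independence. The clockwise bend comes from motors acting on individual filaments, and with myosin loading fixed, a lone filament should be about as likely to complete a loop in any chamber.

The strongest alternative is collective motion, because crowded filaments on curved paths can align and gather into shared rotating rings. That becomes plausible when density multiplied by length squared reaches order one or more. With 1.5 µm filaments, yours runs from about 0.02 to 0.11. They will certainly meet over ten minutes, but without methylcellulose to press them together they should mostly cross and separate. Since all the actin is labelled, there is also no unseen population adding to the crowding.

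Filament loss and breakage could change the count by ten minutes. Short filaments can detach, and fast motors can snap them, but both processes act on each filament separately and should alter all three densities by a similar factor. ATP depletion is unlikely at 3 mM with regeneration, while bleaching is limited by your scavengers and should be comparable across chambers.

What remains is the detection itself. A 100 by 100 µm field would start with roughly 100, 250 or 500 filaments, and at the highest density nearest neighbours average only a little over 2 µm apart. Chara myosin can move actin at tens of micrometres per second, so slow acquisition risks swapped identities and broken circles, particularly in the densest fields.

Expect a roughly proportional increase, about 1 to 2.5 to 5, giving five times as many circular tracks at the highest density as at the lowest. I am fairly confident of that ratio, though less so of the absolute counts. Run the series as planned, with frames close enough together that filaments advance well under their own length between images.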